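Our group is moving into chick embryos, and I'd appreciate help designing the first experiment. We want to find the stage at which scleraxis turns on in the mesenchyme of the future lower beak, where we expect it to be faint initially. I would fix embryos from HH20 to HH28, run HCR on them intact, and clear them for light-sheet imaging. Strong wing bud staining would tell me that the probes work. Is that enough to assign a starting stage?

I would start with fresh-frozen sections. In the E11.5 mouse, fixed and cleared whole mounts show no jaw Scx even when doubled probe gives obvious rib and limb staining, while fresh-frozen sections reveal low expression in the face. The same miss is unproven in chick, but you are dating a faint transcript in similar tissue, and a bright wing cannot vouch for a blank beak.

Embed unfixed heads in OCT, freeze them, and cryosection through the mandibular region. Perform HCR on the slides and image by confocal, without clearing. Make sure that the series includes stages that look negative in intact embryos, especially the one just before signal appears. That will tell you whether whole mounts run late in your material.

Accept faint staining only where it exceeds a no-probe slide acquired with the same settings and falls within lower beak mesenchyme. State the earliest positive stage along with the preparation used. If HH20 is already positive, report onset as at or before HH20 and extend the sections to younger embryos.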